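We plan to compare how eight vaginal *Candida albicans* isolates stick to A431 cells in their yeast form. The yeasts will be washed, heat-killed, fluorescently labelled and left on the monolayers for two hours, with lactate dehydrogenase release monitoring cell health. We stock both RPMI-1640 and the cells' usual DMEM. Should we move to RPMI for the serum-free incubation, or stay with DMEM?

Putting assorted isolates into one inherited medium raises the possibility that some will score badly just because it disagrees with them. Chemists see this when a DMSO-rich solvent, chosen to dissolve iridium catalysts, hastens the breakdown of a competing deazaflavin catalyst. With live vaginal isolates, serum-free DMEM supports little hyphal growth, so their ability to damage cells is underestimated.

For that bias to arise, the fungus must be able to grow in response to its medium. Yours will be dead, and cannot form hyphae in either bottle. Stay with DMEM, to which your cells are accustomed, and compare the bound fluorescence as you normally would.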